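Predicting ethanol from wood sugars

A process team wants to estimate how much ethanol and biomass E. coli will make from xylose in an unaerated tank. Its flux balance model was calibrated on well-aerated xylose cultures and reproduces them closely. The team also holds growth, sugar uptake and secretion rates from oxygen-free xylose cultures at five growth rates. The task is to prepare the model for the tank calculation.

Refit ATP maintenance before predicting anything. The total is J = NGAM + GAM × μ, where μ is growth rate, NGAM is the non-growth-associated cost and GAM is the growth-associated cost. Because J is fitted as a residual, it absorbs any overestimate of respiratory ATP production. Merely closing oxygen leaves fermentation paying that bill, which diverts predicted carbon from cells into products.

For E. coli K-12 on glucose, J is about 70 mmol/gDW/h in fast aerobic growth. Anaerobically it is about 20 and barely changes with growth rate. Xylose requires its own values.

To obtain them, close oxygen and fix growth and succinate secretion at each culture's measured rates. Adjust J until minimum xylose uptake matches the measurement. Regress J on μ with both coefficients free, since rescaling the aerobic line would preserve its shape. Replace NGAM with the intercept and GAM with the slope, even if that is nearly zero.

Evidence across laboratories is mixed, so test the revised model against ethanol, acetate and formate rates excluded from the fit.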